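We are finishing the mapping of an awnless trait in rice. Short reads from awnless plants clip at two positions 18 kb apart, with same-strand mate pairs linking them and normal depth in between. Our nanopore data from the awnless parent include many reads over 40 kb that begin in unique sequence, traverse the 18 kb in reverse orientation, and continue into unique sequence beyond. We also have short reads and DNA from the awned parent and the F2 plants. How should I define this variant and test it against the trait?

Most people would start by pairing the two clusters as the ends of an inversion, and here that is correct. That reading becomes unsafe when reads from sequence missing in the reference are placed on a similar repeat elsewhere, creating clipping at an intact site. Your nanopore reads already span the entire event from one unique flank to the other, so its position and structure are directly observed. You can proceed with the standard analysis.

1. Call the inversion from the nanopore alignments, and make a consensus from the spanning reads.
2. Refine both junctions with the parent's short reads. Record any small gains or losses of bases. Where microhomology makes the exact position ambiguous, give the range.
3. Compare the coordinates with the gene annotation. Look for a gene cut by either junction, or one separated from its likely regulatory sequence.
4. Design a three-primer assay at one end. Place a common primer outside the inversion, pointing inward, and two internal primers, one facing it in each arrangement. Choose short products that separate clearly on a gel, such as 300 and 450 bp.
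5. Try the assay on both parents and on an F1 or an equal mixture of parental DNA, to confirm that both bands amplify together.
6. Genotype the F2 plants, and compare the calls with their junction reads. Depth will not help, because an inversion leaves copy number unchanged.
7. Test genotype against awn phenotype, then include it as a covariate and see whether any association remains in the interval.
8. Report an 18 kb inversion, with the assembly version, both junctions and the supporting reads. Describe its orientation relative to the reference unless you have checked wild relatives.

Nearby variants will also cosegregate in an F2, so a causal claim needs functional evidence, such as complementation of a disrupted gene.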